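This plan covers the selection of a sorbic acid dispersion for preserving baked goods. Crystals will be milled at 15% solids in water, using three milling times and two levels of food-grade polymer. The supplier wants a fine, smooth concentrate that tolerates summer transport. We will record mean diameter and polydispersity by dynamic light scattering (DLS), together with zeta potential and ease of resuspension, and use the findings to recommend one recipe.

Acceptance rule. A recipe will be eligible only if light microscopy finds no needles longer than 2 µm, either fresh or after storage. Good DLS, charge or resuspension results will not override a failure. Sorbic acid dissolves enough for material to move from fine particles onto large crystals, which may be too scarce or settle too quickly for DLS to register.

Observations. Each fresh dispersion will be resuspended and imaged without dilution at 200× and 500×. Field counts will be fixed beforehand and mounts kept wet. Recipes failing at this stage will be reported separately. The remainder will be imaged again after ten days in closed vials at room temperature and at 40 °C.

Interpretation. Outcomes will be tabulated against starting diameter for each temperature. We will watch the longest-milled, warm-stored samples most closely, because small radius raises solubility and heat speeds growth. Samples without images will be marked as unassessed for crystal growth.

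Limits. Support for this screen is limited and does not come from food preservatives, and appearance alone cannot identify a crystal. We will therefore recheck the chosen recipe in separate batches and in its final carrier before longer storage testing.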